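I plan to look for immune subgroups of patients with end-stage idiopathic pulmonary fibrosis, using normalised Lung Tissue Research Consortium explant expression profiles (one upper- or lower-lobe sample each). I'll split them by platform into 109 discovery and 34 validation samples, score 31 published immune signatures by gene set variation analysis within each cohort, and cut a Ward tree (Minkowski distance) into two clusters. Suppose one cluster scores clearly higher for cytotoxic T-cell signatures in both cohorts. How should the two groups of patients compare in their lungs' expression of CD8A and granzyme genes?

A cytotoxic T cell in an explanted lung loses its blood supply at clamping, then waits through removal, transport and dissection before it is frozen or stabilised. Over those minutes to hours it becomes hypoxic and cools, induces stress transcripts such as FOS and JUN, and may alter short-lived cytokine messages. Could that wait erase or create the cytotoxic signal? It would have to change CD8A and granzyme abundance substantially, and differently between the groups. Yet the cell remains in the tissue, keeps its lineage and undergoes no warm enzymatic dissociation in bulk profiling. Its momentary activation state may drift, but these transcripts should still largely reflect how many cytotoxic cells were present.

The cell's location also matters. It may sit in a lymphoid aggregate, dense scar or relatively spared parenchyma, and lower lobes are usually more fibrotic. Sampling could therefore influence which cluster a patient joins, making lobe distribution worth checking before calling the clusters patient subtypes. It would not reverse the expression comparison, because the scores and individual genes come from the same RNA.

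A neighbouring natural killer cell could also supply granzymes and perforin, raising the score with little CD8A. To remove the CD8A difference, such cells would have to account for nearly all the enrichment. That is unlikely when several cytotoxic T-cell signatures are clearly raised in both cohorts, and CD3D and CD8B offer a simple check.

The cluster with higher cytotoxic scores should therefore show higher average CD8A and granzyme expression, including GZMA, GZMB, GZMH and GZMK, in both discovery and validation samples. Individual patients will overlap, and some genes may miss significance among only 34 samples. Because these genes commonly belong to the signatures used for clustering, their agreement is a consistency check and does not independently validate the subgroups or demonstrate active killing.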